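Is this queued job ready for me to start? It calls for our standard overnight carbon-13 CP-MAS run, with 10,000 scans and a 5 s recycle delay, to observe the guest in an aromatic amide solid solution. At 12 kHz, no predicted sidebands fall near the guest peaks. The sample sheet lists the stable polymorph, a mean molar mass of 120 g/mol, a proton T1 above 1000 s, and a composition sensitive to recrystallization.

Host sidebands masking the guest would be the standard concern, but this spinning rate puts them elsewhere.

The repetition rate, though, is far faster than the recovery rate. Anything sampled again before it has recovered returns only a sliver of its signal. In 5 s these protons regain at most half a percent of their magnetization, so the guest could look absent. Lengthening the delay appropriately would leave only a few dozen scans, still too few for weak peaks.

So the job isn't ready, and it's the sample I need to change. Dry paramagnetic doping can cut this solid's T1 roughly a thousandfold with the crystal form preserved. No co-crystallization is needed, probably because spin diffusion extends the copper's reach into the grains.

After saving some powder and recording its diffraction pattern, I'll combine 100 mg with 1.8 mg of anhydrous CuCl2 (1.6 mol%) and ball-mill at 30 Hz for 30 minutes. A second pattern must show the same peak positions, with no extra phase or halo. Then I'll measure saturation recovery and replace the default delay with 1.3 times the new T1.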